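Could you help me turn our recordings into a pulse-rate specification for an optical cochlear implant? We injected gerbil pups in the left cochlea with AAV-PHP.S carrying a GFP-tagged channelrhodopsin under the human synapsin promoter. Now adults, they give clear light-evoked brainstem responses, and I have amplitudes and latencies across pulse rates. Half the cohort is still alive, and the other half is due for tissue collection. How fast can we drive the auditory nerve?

These responses arise from any opsin-bearing cell that can excite the nerve, including inner hair cells (IHCs). Despite the synapsin promoter, neonatal delivery can label most IHCs. Your rate limit could therefore partly reflect cells that implant users often lack.

First establish who expresses the opsin. Fix and decalcify the cochleae, then cut 220 µm vibratome sections perpendicular to the modiolus. Keep one per turn showing the IHC row with its neurons, since thin mid-modiolar sections catch too few IHCs. Stain for GFP, calretinin (IHCs) and parvalbumin (neurons), clear, and take confocal stacks. Count positive and total cells of both types, calling IHCs positive above the mean plus two standard deviations of non-neural background.

If IHCs are labelled, ablate them with kanamycin in some remaining animals, repeat the rate series, and confirm the loss histologically. Similar thresholds and amplitudes would point to neurons as the main source, but compare timing too, because labelled IHCs may lengthen latency. Evidence here is thin, so base the specification on your own ablated ears.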